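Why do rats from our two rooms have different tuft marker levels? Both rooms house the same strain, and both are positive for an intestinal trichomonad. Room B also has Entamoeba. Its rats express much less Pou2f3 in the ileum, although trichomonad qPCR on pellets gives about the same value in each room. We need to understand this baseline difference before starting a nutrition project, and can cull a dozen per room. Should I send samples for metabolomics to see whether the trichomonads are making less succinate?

The standard move is to treat matching pellet values as matching colonization and go looking for a mechanism, but pellets may mostly reflect shedding. In mice, cecal Tritrichomonas can decline while fecal copies hold steady, and the cecal value is the one that tracks ileal tuft transcripts. Measure that first. The evidence is limited and correlational, so step 4 checks whether it carries over to rats.

1. Take cecal contents, pellets and distal ileal tissue from each rat. Include protist-free controls as well as both rooms.
2. Weigh out about 150 mg of contents or feces. Bead-beat, hold at 95°C for five minutes, bead-beat again and finish the DNA extraction.
3. Run ribosomal DNA qPCR for each protist, using purified amplicon diluted down from 10⁷ copies. For the standard, copies/µL = (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Report copies, since genome content varies with life stage.
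4. Plot each rat's Pou2f3 and Sucnr1 against cecal copies and, separately, pellet copies.
5. Fit expression to cecal burden, room and sex. A common line favors burden as the explanation. An offset at similar burdens points to something additional.
6. Confirm cell numbers with DCLK1 staining along an entire distal intestinal roll, examining the sexes separately.
7. To probe host responsiveness, the mouse procedure is 100 mM succinate in drinking water for four weeks, with and without the amoeba. So strong a stimulus may hide partial inhibition.

Metabolomics is a poor first step because cecal succinate follows burden only loosely and can remain high when the response is weak, even in clarified supernatant. Ileal contents sound ideal, but give frequent qPCR failures and scattered values.

If Room B has fewer cecal trichomonads, say "associated with." Microbiota differences, lower ileal succinate and active suppression remain possible, and a genus-level assay cannot distinguish succinate secretors from nonsecreting species or pseudocysts.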